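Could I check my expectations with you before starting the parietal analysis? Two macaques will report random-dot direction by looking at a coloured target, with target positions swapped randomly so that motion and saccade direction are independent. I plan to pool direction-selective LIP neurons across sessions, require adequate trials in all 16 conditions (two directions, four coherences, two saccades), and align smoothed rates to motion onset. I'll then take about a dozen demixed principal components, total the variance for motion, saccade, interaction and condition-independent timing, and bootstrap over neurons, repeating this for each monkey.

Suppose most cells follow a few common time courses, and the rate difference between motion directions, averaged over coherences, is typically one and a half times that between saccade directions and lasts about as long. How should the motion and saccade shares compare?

I'd expect motion to account for a little over twice as much variance as saccade direction, roughly 2.25 to 1, in each monkey that follows the pattern you describe.

Variance goes with the square of the rate difference. Each variable has two levels, so a difference of d puts the condition means d/2 either side of their average and contributes d²/4. Differences of 15 and 10 spikes/s, for instance, give about 56 and 25. You sum that over neurons and time, and because the signals last about equally long, duration drops out. Your crossed design keeps the two contributions separate. If direction selectivity grows with coherence and you count that variation under motion, the ratio will be somewhat higher, since 2.25 reflects only the averaged difference.

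Would demixing lose enough variance, relative to ordinary PCA, to bend that comparison? It would have to miss much more of one signal than the other. In fact, it would need to lose over half the motion variance while keeping all the saccade variance to bring them level. That could happen if motion coding were scattered across many idiosyncratic time courses, but your cells mostly share a few. Demixed PCA also minimizes reconstruction error and doesn't require the axes for different variables to be orthogonal. A dozen components should therefore capture nearly what ordinary PCA would, and I'm comfortable with that choice.

I can't get absolute percentages from these numbers, because those depend on the interaction and on the condition-independent response, which is often the largest share. Of the variance belonging to motion and saccade together, though, expect roughly 70% for motion and 30% for saccade. Go ahead as planned, and the bootstrap will tell you how tightly each animal pins that down.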